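Normal target phosphorylation in zebrafish larvae after three days in a kinase inhibitor might suggest that the drug never worked. With flavopiridol, however, phosphorylation can drop and then return despite daily replacement, possibly because the larvae make more kinase. A regulated signal may drift back to baseline while the pressure on it continues.

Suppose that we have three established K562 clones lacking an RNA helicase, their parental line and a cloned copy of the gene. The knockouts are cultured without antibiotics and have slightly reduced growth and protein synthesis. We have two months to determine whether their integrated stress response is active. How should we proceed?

The perturbation is again continuous, allowing time for its indicators to subside. Gene loss stands where the drug stood, and eIF2α phosphorylation is the signal that feedback may have damped. Chronic, weak activation can leave that blot, CHOP and ATF4 target transcripts unchanged, giving a false negative however well a thapsigargin control works.

Larvae can be harvested sooner, whereas established clones need another assay. The choice of ATF4 translation rests on limited experience with these cells. Transduce all lines, at below 50%, with a red fluorescent protein preceded by ATF4's two upstream open reading frames and with GFP under a duplicate promoter. Record at least 5,000 cells per sample by flow cytometry on each of four days. Divide median red/GFP by the same-day vehicle-treated parental value, and inspect each colour separately. Infer activation when the result reproducibly exceeds 1 across clones and moves toward 1 with both ISRIB (500 nM, 24 hours) and re-expression.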